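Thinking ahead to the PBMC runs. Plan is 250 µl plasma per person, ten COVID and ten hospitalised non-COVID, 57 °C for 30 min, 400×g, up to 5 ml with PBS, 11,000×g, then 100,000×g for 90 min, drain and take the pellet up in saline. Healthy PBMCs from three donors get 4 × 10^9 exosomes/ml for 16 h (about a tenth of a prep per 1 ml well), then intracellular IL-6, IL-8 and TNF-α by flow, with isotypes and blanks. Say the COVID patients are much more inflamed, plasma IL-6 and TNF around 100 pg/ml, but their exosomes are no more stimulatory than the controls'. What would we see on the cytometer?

With a single ultracentrifugation and no wash, the obvious question is how much soluble cytokine reaches the cells. At 100 pg/ml, your 250 µl of plasma contains 25 pg of each, or 5 pg/ml after dilution to 5 ml. Free cytokines won't appreciably pellet in that spin. If roughly 50 to 100 µl remains after draining, you retain 0.25 to 0.5 pg, and a tenth of that gives about 0.025 to 0.05 pg/ml in the well. Stimulating PBMCs generally takes tens of pg/ml or more, so you are hundreds of times short. Even complete carryover would give only 2.5 pg/ml, before any loss from heating. You are also staining cytokine inside the cells, so these traces won't register directly.

The pellet will contain some lipoproteins and protein aggregates too, and heating at 57 °C can aggregate some IgG, which can engage monocyte Fc receptors. That could raise the background in both groups. To separate them, though, the COVID preparations would need substantially more active material at the same particle dose. Both groups are hospitalised and identically processed, and higher plasma cytokines alone give little reason to expect that.

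You should therefore see essentially overlapping COVID and control results, with similar percentages of IL-6, IL-8 and TNF-α positive cells and similar fluorescence intensities within each PBMC donor. Both may sit above the blanks, mainly in monocytes, and IL-8 may be appreciable even in untreated wells. This assumes your intracellular protocol includes the usual brefeldin A or monensin step. The patients' higher plasma IL-6 and TNF should not create a false COVID-specific response.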